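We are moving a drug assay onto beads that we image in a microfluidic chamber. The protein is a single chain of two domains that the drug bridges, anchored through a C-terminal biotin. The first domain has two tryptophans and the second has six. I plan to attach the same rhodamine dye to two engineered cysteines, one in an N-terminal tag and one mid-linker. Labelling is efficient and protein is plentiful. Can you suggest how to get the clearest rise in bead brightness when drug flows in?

Swap the domains and remove the linker cysteine. Brightening depends on binding relieving contact between dye and tryptophan, so the six-tryptophan domain should follow the dye. Two dyes may quench each other with or without drug, which can reduce the response however much protein you have.

1. Check that those tryptophans are accessible, if you have a structure. Leave about eight flexible residues after the dye tag and fifteen between domains.
2. Label the single site, trying ATTO520 first.
3. In solution, measure equal sensor concentrations without drug (F0), with saturating drug (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Include a solvent control.
4. Calculate the ceiling, Fden/F0, and the fraction released, (Fsat − F0)/(Fden − F0). A ceiling near one calls for another dye or position. A high ceiling with little release calls for better release, without more quenchers.
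5. Titrate on beads and fit a four-parameter logistic curve.

Expect brightening of tens of percent. These rules come from one domain pair in buffer, so compare both orders on your beads.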